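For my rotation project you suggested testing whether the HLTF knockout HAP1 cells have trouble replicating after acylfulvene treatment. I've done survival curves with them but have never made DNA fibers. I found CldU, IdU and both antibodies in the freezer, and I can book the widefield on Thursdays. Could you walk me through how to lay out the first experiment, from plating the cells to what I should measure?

Leave a gap between the drug and the second label. Acylfulvene must be activated in the cell, so its effect can take hours to develop, and labeling immediately could hide a defect.

Start with parental and knockout cells, each with vehicle and two acylfulvene doses. I'd try 10 and 50 times the parental IC50 as a pilot, since short exposures need more drug.

- On Monday, seed about 200,000 cells per well in a six-well plate. Use cultures of matching ploidy, because HAP1 cells drift diploid.
- On Tuesday, give 25 µM CldU for 30 minutes, wash three times with warm medium, then give drug or vehicle for one hour. Wash, wait three hours in plain medium, then give 250 µM IdU for 30 minutes. Harvest into cold PBS at 500 cells per µl.
- Lyse 2 µl on a slide with 7 µl of 200 mM Tris pH 7.4, 50 mM EDTA and 0.5% SDS for about 5 minutes. Tilt to 15 degrees, dry, and fix in 3:1 methanol:acetic acid for 10 minutes.
- On Wednesday, denature in 2.5 M HCl for an hour, wash and block. Stain with rat anti-BrdU (CldU) and mouse anti-BrdU (IdU), then secondaries, at the lab's dilutions.
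- On Thursday, image at 60x and measure 100 to 150 isolated tracks of each color per sample, blind, in Fiji. The colors needn't touch.

Compare median IdU length divided by median CldU length, expecting about 1 with vehicle, and eventually do three repeats. Knockout tracks could be longer, because HLTF normally slows stressed forks. Parental cells may barely respond, so include a sensitive control, such as polymerase κ depletion, if you can. The best gap in HAP1 is uncertain, so next compare zero, one and three hours.

Practice spreading on untreated cells first, and make spare slides.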